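On a gel, the protein LC3B runs a little faster once it is attached to lipid. Unfortunately, a soluble intermediate made along the way can run just as fast. Count that whole band and you overstate attachment. Spin down the membranes and the two forms part company.

Now picture aggregated synuclein sinking through a sucrose gradient. Fibrils reach the bottom, but so can dense clusters that aren't fibrils at all. Pelleting first in plain buffer separates them. Both experiments mislead because distance travelled is asked to establish identity, when two species travel equally far.

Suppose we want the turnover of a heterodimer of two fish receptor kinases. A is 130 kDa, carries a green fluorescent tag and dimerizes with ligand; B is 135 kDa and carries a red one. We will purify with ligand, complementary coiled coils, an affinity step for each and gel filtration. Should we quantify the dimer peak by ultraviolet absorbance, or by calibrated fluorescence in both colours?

Ask what else could travel as far as our target. The peak corresponds to the fast band or bottom layer, and the possible fellow traveller is AA, only 5 kDa lighter than AB. Absorbance would count both as heterodimer. A fast AA would then flatter our enzyme, and a slow one would make it look sluggish.

Surely two affinity steps exclude that? With EGFR/HER2, this entire procedure can leave around half the dimers as EGFR homodimers. The evidence is slim and the explanation unknown, but it justifies checking our fish proteins.

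A simple spin won't separate these twins, so choose fluorescence and obtain the A:B molar ratio, R. If only AA and AB are present, the heterodimer fraction is 2/(R + 1). Assay AA separately, subtract its weighted rate, and divide by that fraction. Then seek genetic confirmation. Replacing EGFR's dimerization arm disrupts its homodimer yet preserves HER2 binding and phosphorylation. Find a comparably selective change in A, and measure that preparation's ratio too.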